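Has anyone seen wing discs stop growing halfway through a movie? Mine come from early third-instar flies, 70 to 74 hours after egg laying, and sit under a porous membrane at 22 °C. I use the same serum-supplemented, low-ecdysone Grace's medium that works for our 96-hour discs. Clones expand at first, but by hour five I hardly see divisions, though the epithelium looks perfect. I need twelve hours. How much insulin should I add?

The telling detail is that your discs are a day younger than the ones your medium works for. That formulation was designed mainly around older tissue, and good morphology does not show that it sustains younger discs.

Try adenosine deaminase before insulin. Larvae secrete deaminases to dispose of extracellular adenosine, which can suppress division in fly cells, and adding a hormone would leave that possibility untested. On the day, put 8.3 µl of a fresh 10 µg/ml enzyme dilution into 10 ml of your medium, giving 8.3 ng/ml. Keep 20-hydroxyecdysone at 20 nM, and skip the juvenile hormone analogue methoprene, which reportedly brings no benefit.

This advice rests largely on qualitative experience, and enzyme and serum lots differ, so you may have to titrate. Start sibling discs in enzyme or vehicle straight from dissection, then compare mitoses and clone volume growth after hour five. Leave a few of each unilluminated to detect phototoxicity. Continued growth with the enzyme implicates the medium, without proving that adenosine was responsible. If both groups stall, look at oxygen supply, membrane pressure and insulin signalling.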